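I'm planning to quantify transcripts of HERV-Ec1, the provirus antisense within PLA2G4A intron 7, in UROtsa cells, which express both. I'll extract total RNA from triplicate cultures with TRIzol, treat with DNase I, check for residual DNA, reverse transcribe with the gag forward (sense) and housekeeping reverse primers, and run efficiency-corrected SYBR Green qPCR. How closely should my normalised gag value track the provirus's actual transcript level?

A gene-specific RT primer copies only RNA complementary to it, so it determines which strand you measure. Your gag forward primer has the same sequence as the proviral transcript and can't anneal to it. It needs RNA carrying antisense gag.

Is there any in these cells? The provirus sits backwards in intron 7, so unspliced PLA2G4A pre-mRNA and the excised intron both carry exactly that. Intronic RNA is usually scarce, but here it's the strand you're selecting for. Once it's cDNA, your qPCR pair will amplify it with the expected size and melt curve, and neither DNase nor efficiency correction will help.

So I wouldn't expect your value to track proviral transcripts. It will mainly report host intronic RNA, and could even move the opposite way if the two promoters interfere.

Prime with the gag reverse primer instead, keeping the housekeeping reverse primers. Include a no-primer RT control to measure self-priming, alongside your no-RT control. A separate forward-primed reaction would then give you a useful readout of the host strand.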